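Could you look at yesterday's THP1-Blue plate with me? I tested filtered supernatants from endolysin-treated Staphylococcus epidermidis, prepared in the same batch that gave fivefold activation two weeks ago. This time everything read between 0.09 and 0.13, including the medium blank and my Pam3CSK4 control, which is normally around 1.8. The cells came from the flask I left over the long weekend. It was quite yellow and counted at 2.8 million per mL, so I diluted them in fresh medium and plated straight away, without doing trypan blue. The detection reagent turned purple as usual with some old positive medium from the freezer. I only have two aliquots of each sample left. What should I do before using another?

Most likely the overgrown cells were dying or unresponsive, as they should stay below about 2 million per mL. Pam3CSK4 failed while the detection reagent worked, so this plate says nothing against your samples.

Check the flask with trypan blue. Above roughly 90% viability, reseed at 0.5 million per mL and allow two passages. Otherwise, start an early-passage vial. I'd thaw one today anyway.

Then run controls only, using 100,000 cells per well with medium or 1 to 300 ng/mL Pam3CSK4, from both old and fresh aliquots. If only the fresh works, replace your stock. If neither does, switch to the new cells.

Once the control approaches 1.8 with a low blank, thaw one aliquot per sample and split the remainder into single-use portions.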